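A census of touching sister cells is supposed to tell anatomists how actively astrocytes are dividing. In maturing mouse cortex it overstates division badly, because pairs take longer to split up and some probably remain together. A marker of DNA synthesis gives a truer answer.

The general difficulty is that the number of things in any state depends on how fast they leave it, as well as how fast they enter.

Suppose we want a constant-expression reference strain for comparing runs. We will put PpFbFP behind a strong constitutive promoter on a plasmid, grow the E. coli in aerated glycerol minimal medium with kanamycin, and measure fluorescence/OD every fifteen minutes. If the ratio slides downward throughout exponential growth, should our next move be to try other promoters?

Swapping promoters assumes that a changing level must reflect changing entry. Making a fluorescent molecule is like forming a cell pair, and destroying it is like the pair's separation. Lingering pairs inflate apparent production, while vanishing protein deflates it, so we might reject one sound promoter after another.

PpFbFP and EcFbFP are known to drift downward when strongly expressed in minimal medium, more in glycerol than glucose, even with constant promoter activity. Breakdown of the protein is one cause, and inadequate flavin is a possible second. Keep the promoter for now and proceed as follows.

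1. Replace PpFbFP with iLOV.
2. Build a YFP counterpart, changing nothing else, and grow both with aeration in the same medium.
3. Read iLOV at 450 nm excitation and 495 nm emission. It is dim, so subtract the fluorescence/OD of nonexpressing cells.
4. Look for another promoter only if YFP also declines during exponential growth.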